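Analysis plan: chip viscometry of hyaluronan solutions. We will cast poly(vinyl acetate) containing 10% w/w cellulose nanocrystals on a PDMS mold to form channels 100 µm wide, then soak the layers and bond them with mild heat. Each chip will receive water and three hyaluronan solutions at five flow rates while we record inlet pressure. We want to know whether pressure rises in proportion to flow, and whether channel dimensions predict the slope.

Predictions will use dimensions measured after bonding, because the resistance of a shallow channel varies roughly with the inverse cube of its depth. With 15% nanocrystals, cast channels of this width lose half or more of their depth through soaking and bonding, even though they look deep at demolding. Heat-pressing on the mold preserves their shape. Our formulation may behave differently, so we will check it first.

1. Cast from DMF and vacuum-dry at 60 °C for one week.
2. Press half the film, still on its mold, between PTFE sheets at 90 °C for one hour, starting with light pressure.
3. Measure channel depth in both halves.
4. Soak both halves and pressed covers overnight in water at 20 °C, then bond at 50 °C for 15 minutes.
5. Measure three cross-sections per half and divide by the depth before soaking.

If unpressed channels retain their depth, these bench chips can omit pressing. Otherwise we will calibrate only pressed chips, narrowing the channels if those also sag.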